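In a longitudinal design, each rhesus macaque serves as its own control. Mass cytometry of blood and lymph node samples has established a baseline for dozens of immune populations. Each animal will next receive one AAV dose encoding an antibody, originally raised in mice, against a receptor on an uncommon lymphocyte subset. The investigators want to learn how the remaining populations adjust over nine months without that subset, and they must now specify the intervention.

Each before-and-after difference is roughly a sum: observed change = effect of depletion + effect of vector and time + effect of accompanying drugs.

Control-vector animals can estimate the middle term. An immunosuppressant makes the last term substantial across many cytometry channels and may alter the first as well. Framework grafting avoids drugs, but it can weaken binding and so shrink the first term. Either precaution is worthwhile only if anti-drug antibodies (ADA) would otherwise end depletion.

That expectation comes mostly from vectored HIV antibodies. They are exceptionally mutated, and mutation correlates with ADA, so their frequent failure does not establish that mouse variable domains will fail. A simple chimera can hold its targets down for about nine months unaided. It follows that the first pilot should use neither precaution.

1. Retain the mouse variable domains, favoring a good binder with few changes from its germline.
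2. Join them to rhesus constant regions, with IgG1-LS and a tag at the heavy chain's C terminus.
3. Express the chains, linked by furin-P2A, from a CMV enhancer/chicken beta-actin promoter. Place three miR-142 target sites in the 3′ untranslated region.
4. Find the best-expressing combination of native and codon-optimized chains, and verify binding.
5. Enroll animals that lack AAV9 antibodies and carry only recognized target allotypes.
6. Distribute 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites.
7. Add a metal-labeled anti-tag antibody to the panel, since masked survivors will be tag-positive. Inspect all lineages bearing the receptor, because their loss may be direct killing.
8. Measure serum antibody and ADA alongside the counts. Accept a small ADA rise near peak expression, and escalate if it keeps growing as antibody crashes and targets reappear.

Experience extends to only one antibody, and why it escapes rejection is unresolved. Check durability in your own uninfected animals, particularly with an abundant target or an altered cassette.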